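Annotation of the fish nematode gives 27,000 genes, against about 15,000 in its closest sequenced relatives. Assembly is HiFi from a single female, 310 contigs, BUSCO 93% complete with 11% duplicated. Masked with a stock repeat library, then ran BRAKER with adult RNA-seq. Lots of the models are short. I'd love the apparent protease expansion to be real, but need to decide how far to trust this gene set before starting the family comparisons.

I wouldn't trust it for family comparisons yet. My best bet is that transposons are inflating the count, because stock libraries miss most repeats in a new nematode. Retrotransposons encode proteases, so they could explain your expansion too.

I'd work through the causes in this order:

1. Check for unmasked repeats. Build a library with RepeatModeler2, remove entries matching genuine nematode genes so you don't mask real families, and softmask with RepeatMasker. Count models whose coding sequence is mostly repeat or which carry transposon domains.
2. Look for retained haplotypes. The 11% duplication suggests some, though too little to explain 12,000 extra genes. Map the HiFi reads back and check whether duplicated BUSCOs sit at half depth. If so, run purge_dups and confirm that completeness holds.
3. Look for split or spurious models. Adult RNA misses larval genes, and neighbouring models matching successive parts of one protein indicate splitting. Add protein evidence from the relatives, and distrust short, single-exon models with neither expression nor homology.
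4. Screen for fish or bacterial contigs with BlobToolKit, and remove those where taxonomy, GC and depth agree.

The quickest diagnostic is to run OrthoFinder and InterProScan on the longest isoform per gene, which also confirms that 27,000 isn't a transcript count. Transposon domains among the surplus point to repeats, widespread two-to-one orthologues to haplotypes or splitting, and short orphans to overprediction.

Then clean the assembly, remask and run BRAKER3 with RNA and proteins. Protein-mode BUSCO should come close to the genome score. If models remain poor, try GeMoMa with the relatives' annotations, or add Iso-Seq.

I'd believe the expansion if the copies have complete domains, normal depth and more divergence than alleles, ideally in tandem arrays spanned by reads. Astacins and cathepsins have expanded in other parasitic nematodes, so it may survive. Search the relatives' assemblies with miniprot too, since their annotations may have missed copies.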